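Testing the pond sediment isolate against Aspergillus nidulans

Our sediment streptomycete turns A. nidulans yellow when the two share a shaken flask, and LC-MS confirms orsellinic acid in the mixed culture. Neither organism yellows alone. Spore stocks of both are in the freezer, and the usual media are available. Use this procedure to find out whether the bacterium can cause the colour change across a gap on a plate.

1. Pour buffered salts agar without added carbon or nitrogen. Even minimal medium produces dense mycelium that barely colours, possibly because each cell gets too little inducer.
2. Fill two 15 mm wells with Aspergillus minimal agar and bacterial M79 agar respectively, and inoculate each partner on its own medium. Local feeding keeps the outgrowth sparse.
3. Incubate at 30°C for about seven days, watching for yellowing before contact.
4. Include a fungus-only plate to reveal starvation pigment, and a pairing on minimal agar, since the benefit is untested for this isolate.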